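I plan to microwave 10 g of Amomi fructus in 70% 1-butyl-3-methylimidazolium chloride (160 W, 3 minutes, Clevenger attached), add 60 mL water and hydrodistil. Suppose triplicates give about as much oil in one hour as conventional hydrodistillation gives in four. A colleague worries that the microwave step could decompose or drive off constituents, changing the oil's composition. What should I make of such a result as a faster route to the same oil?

Your colleague's concern has two parts, and evaporation is the easier one. Three minutes at 160 W supplies at most about 29 kJ, enough to bring a small charge to the boil and mobilise light constituents such as camphene and limonene. With the Clevenger attached and its condenser cold, however, that vapour ends up in the trap where you want it. Appreciable loss would need a leak or opening the flask while hot, so let it cool briefly or add the water through a funnel.

Decomposition is possible, but the conditions are mild for this oil, which is typically dominated by bornyl acetate, camphor and borneol. The likeliest reaction is hydrolysis of bornyl acetate to borneol. Changing the oil materially would mean converting a sizeable share of a poorly water-soluble ester within minutes in a medium that is not strongly acidic or basic. Assuming the other 30% is water, it also limits the temperature while it refluxes. Trace labile terpenes could shift, but the conventional oil spends up to four hours exposed to boiling water, so it is hardly an untouched reference. The ionic liquid itself is effectively nonvolatile here.

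The remaining question is how much time the pretreatment really saves. Hydrodistillation delivers much of its oil early, so a four-hour endpoint could flatter the comparison. Reading the conventional trap at one hour, with equally ground material, will show the true gain.

I would take the result as a credible faster route to essentially the same oil, expecting the same major constituents with modest differences in proportion. Equal yield does not itself demonstrate equal composition, so run both oils by GC-MS before reporting equivalence, looking particularly at the bornyl acetate to borneol ratio and the light monoterpenes. I would not expect that check to overturn your conclusion.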